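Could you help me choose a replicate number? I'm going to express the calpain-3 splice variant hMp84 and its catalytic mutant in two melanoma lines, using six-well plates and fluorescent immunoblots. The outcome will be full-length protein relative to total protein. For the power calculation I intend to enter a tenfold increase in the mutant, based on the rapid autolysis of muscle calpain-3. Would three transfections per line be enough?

Before counting transfections, look at where that effect size comes from. It is borrowed from another isoform in another tissue. Blocking one route of breakdown raises a protein greatly only if that route accounts for most of its loss, and both splicing and a change of host can shift that share.

Here the blocked route is autolysis, while other cellular proteases probably go on cutting the mutant. Tenfold will therefore be a large overestimate. You would size the experiment for a difference that isn't there, and then be tempted to blame the construct.

An active-site mutation stops only the cuts that the enzyme makes itself. With hMp84 in melanoma cells, expect roughly equal, substantial 84 kDa bands and much the same fragments, perhaps fainter in the mutant. That expectation rests on limited qualitative evidence, so it can't supply a variance.

Treat your three transfections as a pilot, each with empty vector, wild type and mutant harvested together at 24 hours. Measure the cleaved fraction, which is fragment signal over fragment plus full-length signal. Then calculate the replicate number for each line from the scatter and the smallest drop that you would care about. Budget for cell counts and a substrate cleavage assay too, since the wild type reduces cell numbers while the similarly fragmented mutant does little.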